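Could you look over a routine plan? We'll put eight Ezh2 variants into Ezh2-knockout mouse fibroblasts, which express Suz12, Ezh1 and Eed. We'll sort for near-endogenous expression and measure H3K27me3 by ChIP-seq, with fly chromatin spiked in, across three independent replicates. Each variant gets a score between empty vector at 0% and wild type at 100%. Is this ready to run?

Most people would first ask whether sequencing normalization will erase a global change in the mark, but your spike-in covers that.

My concern is that your baseline is the only culture left to cope without the protein. If coping moves the readout the same way as the treatment does, real effects get hidden. Something comparable happens in proton channel recordings, where a chelator meant only to mop up zinc can itself help the channel open, leaving a true activator looking useless.

In your cells, the paralog EZH1 could be propping up the baseline. Weak variants would then look dead, and dead ones would score below zero, tempting you to call them dominant negative.

In a human leukemia line, EZH1 protein climbs after EZH2 knockout and subsides with either active or inactive rescue. It probably supplies methylation that rescued cells lack. For fibroblasts that is only a suspicion, but one more arm will test it.

Before starting, add a catalytically dead rescue, the mouse equivalent of human Y731F, checking the isoform numbering. Confirm by co-immunoprecipitation that it and the variants join PRC2, and blot EZH1 in all arms. Make the dead rescue 0% and place empty vector on that scale. If the two coincide, either will serve. If empty vector sits higher, keep the dead rescue as your zero.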